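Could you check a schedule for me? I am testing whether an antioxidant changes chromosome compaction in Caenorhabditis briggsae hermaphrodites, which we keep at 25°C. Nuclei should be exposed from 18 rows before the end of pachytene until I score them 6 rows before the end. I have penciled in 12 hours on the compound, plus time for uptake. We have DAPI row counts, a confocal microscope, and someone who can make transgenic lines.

Measure how fast nuclei cross those rows before committing. Your schedule assumes one row per hour, an average that conceals a slowdown. In C. elegans at 20°C, speeds fall from roughly 1.2 rows per hour in early prophase to 0.79 in mid-pachytene and 0.57 in late pachytene. Your path would take about 18 hours there. With another species and temperature, you need your own numbers.

Make a line expressing Dendra2-tagged H2B in the germline. Using 405 nm light, photoconvert a three-row band at row 18 in some animals and at row 12 in others. Recover them at 25°C, with and without antioxidant, and image about 10 hours later, or sooner if bands overrun their segment. Speed is the shift of the band's center divided by elapsed time. Collect at least five gonads per region and repeat with independent cultures. EdU is a poor substitute because its label spreads before reaching late pachytene.

Then set the exposure to (6 ÷ first speed) + (6 ÷ second speed) + uptake time.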